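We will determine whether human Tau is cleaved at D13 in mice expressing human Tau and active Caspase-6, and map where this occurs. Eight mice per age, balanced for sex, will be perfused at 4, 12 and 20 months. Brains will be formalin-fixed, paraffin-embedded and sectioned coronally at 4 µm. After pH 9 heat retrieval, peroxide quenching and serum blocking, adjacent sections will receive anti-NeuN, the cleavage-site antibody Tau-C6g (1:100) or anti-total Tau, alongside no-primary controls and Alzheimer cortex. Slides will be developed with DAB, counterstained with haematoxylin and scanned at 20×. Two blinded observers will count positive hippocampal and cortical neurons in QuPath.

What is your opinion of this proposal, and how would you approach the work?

The proposal treats every Tau-C6g-positive neuron as containing cleaved human Tau, so we should ask whether a brain with no human Tau would stain too. A cleavage-site antibody recognizes only a few residues, and fixed, heat-retrieved brain offers many other proteins that it might bind at 1:100. Omitting the primary tests the detection reagents, while Alzheimer cortex shows only that something stains. Every mouse in the cohort expresses human Tau, so an unrelated neuronal target could give a consistent, age-dependent map without our noticing. Blinded counting would reproduce that error faithfully.

I would make two changes. First, we should stain age-matched wild-type or Tau-knockout sections identically, and interpret the map only if they are blank. Second, we should judge cleavage on denaturing blots of frozen brain, where size helps identify the target, using intact and Caspase-6-digested recombinant Tau as standards. A Tau-sized band absent from epitope-free brain and intact Tau would support D13 cleavage. A missing band would be inconclusive, because the brain fragment may be scarce or recognized less well than the recombinant standard.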